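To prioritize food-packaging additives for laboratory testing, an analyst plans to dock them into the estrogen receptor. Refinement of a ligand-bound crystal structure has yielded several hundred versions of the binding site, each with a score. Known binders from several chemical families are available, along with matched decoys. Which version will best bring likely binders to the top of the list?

The customary choice is whichever version best reproduces the crystallographic pose, but that agreement does not reliably predict how the vacant site ranks other compounds. A site shaped around a reversed ligand may do better.

Instead, convert roughly 25 top-scoring complexes into interaction fingerprints, which list contact types by residue. Cluster them into a handful of groups and take each group's best scorer, even where it is the only member. Benchmark these and the crystal on binders against decoys, keeping whichever retrieves binders earliest. Support comes from GPCRs, so verify the result here with binders reserved beforehand.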